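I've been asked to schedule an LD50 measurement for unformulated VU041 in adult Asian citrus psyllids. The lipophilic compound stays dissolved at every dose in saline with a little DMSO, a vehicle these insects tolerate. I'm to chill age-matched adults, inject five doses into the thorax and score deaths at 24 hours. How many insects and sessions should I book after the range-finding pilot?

Differences in age could blur the curve, but the adults are already matched.

What gives me pause is a greasy compound in a bare carrier, aimed at an animal with a protective coat. An agent that stalls at such a coat makes its target seem insensitive. Applied by contact without 0.01% Tween-80, VU041 can look inactive in psyllids, probably because it spreads and penetrates poorly on wax. If that applied here, I'd be booking three repeats of a false negative.

But that failure requires the dose to start outside the cuticle, and my needle puts it inside. There is no surface left to wet or cross, so I need neither surfactant nor an extra comparison.

I'll book three sessions with separate cohorts, each with ten insects per dose and ten injected with vehicle. That makes 180 adults. I'll correct for control deaths, fit the curve and report an injected LD50.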